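Dear student,

Feeding yeast carbon-13 formate is meant to reveal whether they build it into their own molecules. Longer feeding sounds better, yet in non-growing cells with no other fuel, label in free metabolites rises and then falls. They probably starve and recycle unlabelled material, so a late harvest undersells their assimilation.

Vision researchers meet a similar difficulty when recording pupils. A motion illusion causes a quick constriction, which starts reversing after about a second. Throw away the opening of the trace as a light reflex, and you would say that the illusion simply dilates the pupil.

Both measurements arrive after the response has turned around, which brings me to your project.

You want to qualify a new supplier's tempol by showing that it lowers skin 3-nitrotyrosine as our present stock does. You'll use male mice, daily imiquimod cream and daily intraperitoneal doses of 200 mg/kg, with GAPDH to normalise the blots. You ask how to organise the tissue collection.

You too will be taking a snapshot of a passing disturbance, and recovery can erase it before you look. Your injection corresponds to the picture appearing, and the fall in nitration to the pupil's dip. Collect the next morning, and good tempol would be indistinguishable from useless powder.

The timing is something no analogy could give you. In these mice, 3-nitrotyrosine is lower within 30 minutes of dosing but back at diseased levels by 24 hours, even as the skin improves. Please euthanise each mouse 30 minutes after its last injection, staggering the doses, and snap-freeze the skin straight away. Run both stocks and vehicle at the same interval since the cream. Check that diseased vehicle skin exceeds healthy skin, and then compare each stock with vehicle.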